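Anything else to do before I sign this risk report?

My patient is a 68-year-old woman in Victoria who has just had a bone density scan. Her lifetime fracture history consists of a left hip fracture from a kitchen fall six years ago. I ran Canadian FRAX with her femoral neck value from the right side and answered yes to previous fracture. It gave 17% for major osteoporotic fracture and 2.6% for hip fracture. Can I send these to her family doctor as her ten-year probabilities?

Best answer: Yes, report 17% and 2.6% as calculated.

There are two kinds of history in which fractures more than two years old leave Canadian FRAX too low, despite bone density being entered. One is a clinical vertebral fracture, which calls for multiplying the major fracture probability by 1.3. The other is two or more qualifying low-trauma fractures, which calls for 1.3 on the major probability and 1.7 on the hip probability. Both arise because the calculator never asks about site or number.

Your patient has had exactly one fracture, and it was at the hip, so neither applies. Serious as that injury was, the ordinary previous fracture input handles a lone old hip fracture adequately, possibly because age and bone density already reflect much of a survivor's risk. At six years, it also falls outside the two-year window for a recency adjustment.

State the hip fracture in the report as you normally would, since it matters to treatment decisions in its own right, and go ahead and sign.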